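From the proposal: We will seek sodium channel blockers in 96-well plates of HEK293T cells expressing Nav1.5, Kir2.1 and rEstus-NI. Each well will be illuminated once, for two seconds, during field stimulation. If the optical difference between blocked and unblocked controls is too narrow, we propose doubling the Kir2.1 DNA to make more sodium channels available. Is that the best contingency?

Reviewer's comment: Cumulative bleaching is the customary worry, but one brief exposure per well makes it unlikely. My concern is that the component used to prepare the cells is treated as invisible to the readout. Two proteins overexpressed together can affect each other, so improving the biology with one may disable the other.

Doubling Kir2.1 could narrow your window further and hide partial blockers. This channel roughly halves rEstus-NI's full response at equal DNA masses, drives its midpoint positive, and can abolish the response at high expression. It suppresses under clamp and without conducting, probably through contact with the voltage-sensing domain.

Make the contingency a change of channel. Chicken Kir2.2 costs this sensor a tenth of its response or less, although you must titrate its DNA to establish that it gives the resting potential you need. Clamp from −120 to +80 mV with and without it, and accept it if the loss and midpoint shift are small. If Kir2.1 must stay, introduce A79W into the sensor's S1 helix, which reduces the loss to about 14%.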